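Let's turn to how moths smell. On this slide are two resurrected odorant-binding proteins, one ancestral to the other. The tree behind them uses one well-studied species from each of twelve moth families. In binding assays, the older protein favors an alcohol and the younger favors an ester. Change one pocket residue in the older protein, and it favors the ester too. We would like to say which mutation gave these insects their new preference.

One species per family is the detail that should catch your eye. That species speaks for all its relatives. If several of our representatives picked up this useful residue independently, the software may assign it to their common ancestor, which never had it. Would the binding assay warn us? No, because the residue works whenever it arose. The ancestor could really have preferred esters, thanks to a different substitution.

So go inside those families. Gather every usable sequence, transcriptomes included, especially from the earliest splits, and add close outgroups. Estimate the tree and both proteins again. Now color the tips by residue. Do you see separate islands of carriers, with early branches lacking it? Then suspect convergence. Check the probabilities at both nodes, and test the new list of substitutions in the new older protein.

How many sequences are enough? There is too little evidence for a rule, so try growing subsets and watch whether the answer settles. If a single origin holds on our branch and the mutation still works, you may call it a likely cause. Before that, say "sufficient."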